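The form in which a molecule is detected may owe as much to handling as to its earlier history.

A pure quinoline N-oxide can go into a protein crystal and appear in the structure as a different isomer, with its oxygen relocated to carbon. The X-rays are probably responsible, so the new oxygen contacts cannot safely explain how the original compound binds.

Likewise, putting copper and zinc back into the enzyme SOD1 can oxidize its sulfur-bearing side chains. The preparation can then resist aggregation, possibly owing to this damage, making the metals seem more protective than they are.

Either way, a laboratory side reaction risks being read as a property of the system.

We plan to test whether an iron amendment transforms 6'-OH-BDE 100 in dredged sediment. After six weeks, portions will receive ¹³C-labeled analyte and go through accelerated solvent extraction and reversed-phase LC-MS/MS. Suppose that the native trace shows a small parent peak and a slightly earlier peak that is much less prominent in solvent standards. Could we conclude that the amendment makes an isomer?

A second reactive treatment lies between the one being tested and the observation, and either could leave less parent and more kinds of molecule. Extraction occupies the position of the beam or the copper. Overlooking it would credit the amendment with the extractor's work and understate the contaminant remaining.

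The conclusion would not follow. Native and labeled 6'-OH-BDE 100 both convert to a slightly earlier, unidentified OH-pentaBDE without any amendment, particularly during accelerated solvent extraction.

1. Locate this product by comparing an extracted spike of unamended sediment with a solvent standard.
2. Find the pair in each injection's labeled channel, and require coelution and the confirmation transition for native peaks.
3. Compare the product's share between channels. The label missed the incubation, so matching shares point to the procedure. A larger native share could reflect real formation during incubation, but also unequal conversion, an impure standard or an unrelated coeluting isomer, so compare with unamended sediment incubated alongside.
4. If the shares match, sum parent and product in each channel, including standards and blanks, and calculate the remaining concentration from the ratio of those sums.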